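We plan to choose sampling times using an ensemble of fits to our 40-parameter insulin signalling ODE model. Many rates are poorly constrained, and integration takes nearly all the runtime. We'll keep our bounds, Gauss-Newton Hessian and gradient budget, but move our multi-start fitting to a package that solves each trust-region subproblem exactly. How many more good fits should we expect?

You would be optimizing an approximation more thoroughly. That can backfire, because a thorough search pursues the approximation's mistakes along with its real information.

Your approximation is the Gauss-Newton curvature, and its errors are probably why exact steps often yield fewer good fits per gradient evaluation in such models than steps confined to the plane of the gradient and Newton direction. Your ensemble could shrink, leaving plausible behaviours out of the sampling design.

Results differ between labs, so measure it. Run the exact and two-dimensional solvers from identical starts, count runs ending within two negative log-likelihood units of the best pooled fit, and divide by each solver's total gradient evaluations. Look at the raw counts too, since early stopping can flatter the ratio. Build the ensemble with two-dimensional steps unless exact ones clearly win.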